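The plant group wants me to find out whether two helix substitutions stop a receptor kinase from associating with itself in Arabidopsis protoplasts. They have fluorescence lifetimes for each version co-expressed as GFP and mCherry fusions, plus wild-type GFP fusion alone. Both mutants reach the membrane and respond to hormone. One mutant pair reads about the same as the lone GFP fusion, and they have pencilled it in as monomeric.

I can't call it monomeric yet. A mutation far from a flexible tag can shift the unquenched lifetime as much as FRET does, even in a working receptor. This mutant might start higher and be quenched down to the wild-type baseline. How often such shifts occur is unknown, so I'll measure. In every session I'll transfect each version twice, as donor alone and with its matching acceptor, and image the membranes identically. Then I'll compare E = 1 − τDA/τD, using each version's own amplitude-weighted lifetimes with acceptor (τDA) and without (τD).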